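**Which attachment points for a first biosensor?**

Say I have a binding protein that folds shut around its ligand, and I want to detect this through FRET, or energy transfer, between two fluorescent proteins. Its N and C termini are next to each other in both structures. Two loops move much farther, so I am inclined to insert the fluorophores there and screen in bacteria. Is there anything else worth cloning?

**Best answer:** Clone terminal fusions too. Picking sites by movement misses a modest working sensor in the ADP-binding protein ParM, where adjacent termini yield more bacterial screening candidates than loops closing about 20 Å. Only a comparison will tell whether your protein follows suit. Make both libraries with the same fluorophore pairs, and test equal numbers of desalted lysates with and without ligand at constant pH. Look for donor and acceptor peaks moving reproducibly in opposite directions. Confirm with purified protein and a nonbinding mutant, then continue with whichever design responds better.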